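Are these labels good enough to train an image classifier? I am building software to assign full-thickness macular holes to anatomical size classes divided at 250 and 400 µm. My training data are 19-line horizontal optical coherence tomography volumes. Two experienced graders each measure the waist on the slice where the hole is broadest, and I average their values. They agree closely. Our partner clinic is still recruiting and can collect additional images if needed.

Your labels probably run small, and the software will learn that error. The reference size is the hole's narrowest gap in its widest meridian. Only around one hole in four is widest near horizontal, so both graders usually lack the section they need. Neither averaging nor a denser raster supplies it. Expect a shortfall of about an eighth, enough to push many borderline holes down a class.

Ask the clinic to add about 24 radial sections for each new eye. The operator should center them manually on the hole, steady gaze with a target for the fellow eye, and reject decentered sets, which can inflate apparent ovality.

Have graders work in the 1:1 µm view, identify the widest meridian, and measure its narrowest gap parallel to the pigment epithelium without including an operculum. That is your label. Also store the perpendicular gap divided by this width, since ratios approaching one identify round holes for which direction hardly matters.

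For existing volumes, store the raw width, scan mode and probable class. Adding 45 to 50 µm gives a rough radial equivalent, and anything within about 40 µm under a threshold more likely belongs over it. Leave radial measurements and confirmed round holes unchanged. Because individual differences have a standard deviation of around 60 µm, use directly measured radial labels for your test set.

The offset has little validation across clinics or scanners. Estimate yours by averaging radial minus horizontal widths in the new eyes, and inspect it across sizes.

To quantify label noise, arrange masked regrading weeks later, plot differences against means, and double the standard deviation of the differences. About 25 µm within an expert and 60 to 80 µm between graders is reasonable.

Retain an unadjusted horizontal output for users whose protocols or reference trials require it, and do not claim that radial labels predict surgical results better, as that has not been shown.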